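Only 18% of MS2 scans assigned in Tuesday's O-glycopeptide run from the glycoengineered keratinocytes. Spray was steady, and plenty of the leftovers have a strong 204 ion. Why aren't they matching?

Most likely the search doesn't allow for the glycans present or the way they fragment. The 204 ion shows that HexNAc is there, and 18% isn't unusually low for O-glycopeptides, but you can probably recover more.

Check the other oxonium ions in twenty strong leftovers. Signals at 274 and 292 mean sialic acid, while 366 suggests extension beyond Tn. A 144 comparable to 138 favours GalNAc, whereas dominant 138 suggests GlcNAc, often from N-glycopeptides. Where you can spot the bare peptide ion, subtract its neutral mass from the precursor's and add that glycan to your list, whatever the genotype predicts.

Next, HCD strips O-glycans, so searches expecting them to stay on fragments score poorly. Re-search with O-Pair or MSFragger-Glyco, allowing Tn, T and their sialylated forms, three or four glycans per peptide, three missed cleavages and precursor isotope errors up to +2. Follow with a semi-specific search of the identified proteins.

If the spectra contain sugar ions and little backbone, no search will rescue them. Reinject with stepped HCD around 20, 30 and 40%, plus EThcD triggered by 204. Treat with sialidase or PNGase F first if sialic acids or N-glycans showed up.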